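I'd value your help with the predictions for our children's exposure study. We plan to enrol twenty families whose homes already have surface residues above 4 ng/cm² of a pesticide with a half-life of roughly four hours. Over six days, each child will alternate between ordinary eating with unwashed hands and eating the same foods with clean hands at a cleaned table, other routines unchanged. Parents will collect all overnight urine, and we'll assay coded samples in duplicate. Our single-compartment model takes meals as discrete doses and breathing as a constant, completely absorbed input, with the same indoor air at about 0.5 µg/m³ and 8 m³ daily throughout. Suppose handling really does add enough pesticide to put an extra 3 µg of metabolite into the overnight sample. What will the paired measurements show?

The first thing I'd check is inhalation, since it produces the same metabolite as the handled food. Your figures give 0.5 µg/m³ × 8 m³, or 4 µg of pesticide a day. At steady state, a ten-hour collection would contain roughly 1.7 µg of that in parent equivalents, and less as metabolite mass if the metabolite is smaller or conversion is incomplete. That is a noticeable background, but it is present under both eating conditions and, with linear kinetics, subtracts out within each child. To erase a 3 µg difference, inhalation would have to be systematically higher on clean days by more than its entire estimated overnight contribution. With the same air and routines, that is implausible. The same cancellation applies to residues already in the foods.

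Carryover is the other thing to consider, because the conditions alternate. With a four-hour half-life, six half-lives separate corresponding collections, so only about 1.6% of one night's increment reappears the next night. That is roughly 0.05 µg. The urinary metabolite would have to clear much more slowly than your model assumes to narrow the contrast appreciably. The short half-life does mean that overnight urine mainly reflects the evening meal, but your 3 µg is already defined as the amount reaching that sample, so it needs no further discount.

You should therefore see about 3 µg more metabolite after unwashed-hands days than after clean-hands days, averaged over the within-child pairs. Clean-day samples will still contain metabolite from air, food and other contact, and individual differences will scatter around that mean. Compare total amounts, calculated as concentration times collected volume. Inhalation will raise both values and reduce their ratio, but it will leave the absolute difference intact.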